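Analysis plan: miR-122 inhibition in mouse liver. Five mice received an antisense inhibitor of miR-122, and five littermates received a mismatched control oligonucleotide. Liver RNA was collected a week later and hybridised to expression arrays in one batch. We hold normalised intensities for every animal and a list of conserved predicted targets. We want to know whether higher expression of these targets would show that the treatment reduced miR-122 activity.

The control littermates give every target its own baseline. High target expression misleads when targets are compared with other genes inside one profile. There, miRNAs with raised targets are not detectably scarcer than those with unshifted targets, and the elevation may reflect gene properties such as long, GC-poor 3′UTRs. Here each gene is compared with itself, so its fixed properties cancel. We will therefore use the standard fold-change analysis.

We will retain genes called present in either group and calculate mean log2 expression in treated mice minus that in controls. A one-sided Wilcoxon rank sum test will ask whether these changes are greater for miR-122 targets than for the remaining expressed predicted targets. We will report the median difference and plot both cumulative distributions. Random sets of equal size and targets of unrelated seed families will serve as specificity checks.

A selective rise that is consistent across animals will be interpreted as reduced miR-122 repression. Effects confined to translation will not be visible in these data.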